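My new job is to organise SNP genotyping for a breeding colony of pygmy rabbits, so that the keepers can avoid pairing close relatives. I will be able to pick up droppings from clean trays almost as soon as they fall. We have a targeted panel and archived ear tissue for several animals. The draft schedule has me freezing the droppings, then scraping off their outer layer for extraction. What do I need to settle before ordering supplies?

I need to settle what goes into the freezer. With fresh koala pellets, freezing and then shaving leaves about two thirds of loci uncalled, whereas a wash leaves about a sixth, nearly matching tissue. That means shaking the fresh pellet in lysis buffer, removing it, freezing the liquid immediately and extracting from that. The gain isn't established in rabbits, so I'll run both methods on matched droppings, collected and stored as the real ones will be. I'll adopt washing if it calls more loci and its genotypes agree with the ear tissue.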